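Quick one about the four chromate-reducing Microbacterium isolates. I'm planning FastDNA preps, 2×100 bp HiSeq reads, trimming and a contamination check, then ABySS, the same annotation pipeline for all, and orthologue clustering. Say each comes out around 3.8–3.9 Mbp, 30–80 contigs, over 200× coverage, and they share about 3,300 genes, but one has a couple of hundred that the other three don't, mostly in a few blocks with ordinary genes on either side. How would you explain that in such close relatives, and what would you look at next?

Bacterial genomes have a shared core that is mostly inherited vertically, plus accessory DNA that comes and goes in chunks, often tens of kilobases at a time. Even very close relatives can therefore differ by hundreds of genes.

Your blocks are most likely horizontally acquired genomic islands, such as prophages or integrative elements, though loss from the other three is possible. A couple of hundred genes is roughly 200 kb, or 5% of the genome, which is quite ordinary. Contamination or assembly gaps would be poor explanations, since contaminants usually form separate contigs, and at 200× you wouldn't miss the same large blocks in three assemblies.

Next I'd align the flanks across all four to locate the empty sites, then look for integrases, adjacent tRNA genes, direct repeats and unusual GC content. A core-gene tree with an outgroup will help distinguish gain from loss. Finally, search the blocks for chrA, flavin-dependent reductases and other metal-resistance genes, and see whether that isolate differs in chromate tolerance or reduction rate.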